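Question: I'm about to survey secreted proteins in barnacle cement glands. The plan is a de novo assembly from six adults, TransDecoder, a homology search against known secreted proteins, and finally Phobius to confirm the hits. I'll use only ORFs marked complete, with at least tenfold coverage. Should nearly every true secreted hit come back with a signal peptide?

Best answer: Your confirmation step treats a plausible start as the correct one. Any prediction that depends on closeness to the start can change if the sequence has acquired a false prefix.

"Complete" means that TransDecoder found a start and a stop, and its start can lie upstream of the one the barnacle uses. With those extra residues attached, Phobius can mistake a signal peptide for a transmembrane helix. Some good hits may therefore look like membrane proteins. There's no established rate.

Don't discard them yet. For negatives with a helix near the N-terminus, make the closest methionine upstream of that helix residue one, and give Phobius another go. Accept the edit only if you now get a signal peptide, and check that the matching homolog starts nearby. Put your 5′-partial ORFs through both passes too, since they may hold whole proteins, and flag every rescue in the final list.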